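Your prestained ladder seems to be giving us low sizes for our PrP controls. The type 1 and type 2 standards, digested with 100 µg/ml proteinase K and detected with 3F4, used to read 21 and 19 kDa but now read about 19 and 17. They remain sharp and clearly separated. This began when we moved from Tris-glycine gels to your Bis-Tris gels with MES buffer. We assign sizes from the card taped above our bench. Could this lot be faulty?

The lot is probably fine. Most likely, the card above your bench lists sizes for Tris-glycine gels. The dyes on prestained proteins affect their migration differently in each buffer system, so the same ladder needs different assigned values on Bis-Tris with MES. Two sharp controls shifting by the same 2 kDa just as you changed gels fits that well.

Look up the Bis-Tris/MES values in the product sheet for your exact ladder, taking care not to use the MOPS column, and resize an existing blot image. If the controls return to about 21 and 19 kDa, you only need to replace the card.

A small offset may remain, because PrP itself can migrate a little differently between systems. That won't affect typing, provided you match each sample's unglycosylated band to the type 1 and type 2 standards on the same gel.

If the sizes are still well out, run the ladder beside an unstained standard and, if available, another lot. Ponceau staining before blocking will show the unstained bands. Should the lots disagree, or the ladder miss its MES values, send us the image and lot number so we can look into a replacement.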